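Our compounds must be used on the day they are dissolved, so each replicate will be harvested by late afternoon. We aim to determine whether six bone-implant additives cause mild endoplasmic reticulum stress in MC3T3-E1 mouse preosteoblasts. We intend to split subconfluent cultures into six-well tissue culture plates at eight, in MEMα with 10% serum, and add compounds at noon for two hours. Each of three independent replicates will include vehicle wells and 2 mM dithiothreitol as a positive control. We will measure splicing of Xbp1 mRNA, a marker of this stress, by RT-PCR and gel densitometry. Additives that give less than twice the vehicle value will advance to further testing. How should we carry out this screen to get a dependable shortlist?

Two hours is a reasonable exposure for direct stress, because IRE1 splices existing Xbp1 mRNA and needs no new transcription to respond. Slower effects would be missed, but that suits a first screen with further testing to follow. Gel densitometry is also adequate for a twofold change, provided amplification is unsaturated, since the spliced and unspliced bands share a lane and loading differences cancel. Serum may bind some additive, but implants meet serum proteins too.

The age of the cultures matters more. At noon, your cells will be only four hours past detachment, and at harvest only six. They will still be spreading, replacing surface proteins, laying down matrix and adjusting to fresh medium. All this can burden the endoplasmic reticulum, particularly in collagen-secreting cells, and may itself raise Xbp1 splicing. Vehicle wells share that handling, which would be reassuring if you were subtracting a small background, but your rule divides by it.

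Suppose, for illustration, that settled cells show 5% splicing and an additive adds ten percentage points. That is threefold, and you reject it. If replating lifts the baseline to 25%, the same effect gives 35%, only 1.4-fold, and the additive advances. Above a 50% baseline, doubling the spliced fraction is impossible. Dithiothreitol would not reliably warn you, because it can drive splicing almost to completion and still look convincing while mild effects are hidden. Three replicates on the same timetable would simply repeat the bias.

I would therefore seed the plates about two days ahead, at a density that leaves them subconfluent, then dissolve the compounds on the treatment day and add them at noon in a small volume without changing the medium. Only the compounds need to be fresh, so your afternoon harvest stands. Before applying the twofold rule, confirm that vehicle wells show mostly unspliced Xbp1. I cannot say how far replating would raise your baseline, but the risk of passing stressful additives is real enough to justify seeding earlier.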